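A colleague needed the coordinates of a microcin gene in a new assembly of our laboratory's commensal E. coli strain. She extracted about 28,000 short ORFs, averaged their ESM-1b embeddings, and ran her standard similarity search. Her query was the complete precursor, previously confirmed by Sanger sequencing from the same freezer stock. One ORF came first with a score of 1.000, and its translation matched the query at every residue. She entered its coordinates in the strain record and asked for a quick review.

A hasty review would wrongly reject this result just because it came from a cosine search of a whole genome.

That objection applies when the peptide being sought is a distant relative of the queries. Cosine on mean-pooled ESM-1b vectors can then rank unrelated ORFs above the real one for every query, making an empty shortlist uninformative. Such work calls for Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance on unnormalized vectors. Labs disagree on how widely this holds, so anyone doing it should test retrieval of known members against a complete genome.

She, however, searched for the very sequence she used as the query. Identical sequences processed in the same way give the same embedding, and their cosine similarity, q·x/(‖q‖‖x‖), takes its maximum value of one. Additional background ORFs cannot outscore that match. The residue-by-residue agreement also confirms the identification independently of the embedding.

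The entry can be accepted with its contig, strand, start and stop positions. It makes no claim about other microcins in the strain, and it needs no rerun.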